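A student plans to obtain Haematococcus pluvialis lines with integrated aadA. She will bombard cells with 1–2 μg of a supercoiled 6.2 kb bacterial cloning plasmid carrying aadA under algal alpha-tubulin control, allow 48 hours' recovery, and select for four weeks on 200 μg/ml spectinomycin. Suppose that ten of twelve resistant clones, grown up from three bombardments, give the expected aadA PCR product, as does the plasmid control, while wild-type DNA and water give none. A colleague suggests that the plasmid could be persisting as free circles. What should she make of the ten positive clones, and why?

A bacterial cloning plasmid has no origin designed to replicate in an algal nucleus. After bombardment, copies that fail to integrate are degraded or diluted as cells divide, whereas integrated copies are inherited. Four weeks of selection and subsequent growth turn one cell into millions, leaving far too little of the original free plasmid to sustain resistance or readily give a routine PCR band. Persistent circles would need to replicate, which there is no reason to expect here.

She should therefore regard the ten clones as transformants that very probably carry integrated aadA, although PCR itself shows only its presence. A Southern blot or junction sequencing would provide formal proof when she characterises the lines.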